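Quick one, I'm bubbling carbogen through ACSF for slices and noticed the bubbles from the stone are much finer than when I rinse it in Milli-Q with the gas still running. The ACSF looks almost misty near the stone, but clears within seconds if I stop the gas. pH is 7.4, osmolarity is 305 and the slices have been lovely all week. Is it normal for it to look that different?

Yes, that's completely normal. In Milli-Q, bubbles leaving neighbouring pores merge almost as soon as they touch, so you see fewer, larger ones. ACSF contains enough salt to slow the drainage of the liquid film between them, so many more stay separate at the size the stone makes. It's the same effect that gives seawater finer bubbles than fresh water.

The mist is just those tiny bubbles, which is why it clears within seconds when you stop the gas. They also give you more surface area for dissolving oxygen and CO2. A calcium precipitate would linger with the gas off.

With pH 7.4, osmolarity of 305 and healthy slices, there's nothing to change, so carry on bubbling as you are.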